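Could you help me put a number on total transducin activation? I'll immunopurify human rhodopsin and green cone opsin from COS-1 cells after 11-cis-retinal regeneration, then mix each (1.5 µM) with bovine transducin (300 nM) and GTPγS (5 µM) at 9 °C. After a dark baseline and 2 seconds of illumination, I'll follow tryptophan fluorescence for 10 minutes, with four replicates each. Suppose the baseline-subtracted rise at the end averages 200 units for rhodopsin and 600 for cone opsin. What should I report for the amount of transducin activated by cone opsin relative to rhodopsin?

The arithmetic gives threefold, so I'll ask how that could be wrong despite a steady dark baseline and four agreeing replicates. Neither check can identify which protein brightens after the flash. Transducin does when it binds GTPγS, but so does the receptor when retinal leaves and stops quenching its tryptophans.

Would that affect the two samples differently? At 9 °C, rhodopsin releases retinal over an hour or more, so it contributes relatively little in ten minutes. Cone opsin releases it far faster and should be largely finished within the recording.

Could that supply 400 extra units? There is five times as much receptor as transducin, and retinal release unquenches several tryptophans, whereas transducin's rise comes mainly from one. If the flash bleaches a substantial fraction, I'd expect the receptor signal to rival or exceed everything the transducin can give. The limited transducin pool also makes me doubt the ratio. For threefold to be real, rhodopsin must have activated no more than a third of it, despite being in excess and staying active throughout. Even in the cold, I'd expect it to activate at least as much as the short-lived cone pigment.

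I wouldn't report a relative amount activated from these data. The threefold figure describes total fluorescence, the cone excess is most likely retinal release, and true activation by cone opsin may well be equal or lower. I'd record each pigment with identical illumination but no GTPγS, and with no transducin, to estimate the receptor contribution. Since bound transducin can slow retinal release, subtraction is approximate, so I'd take the final ratio from radiolabelled GTPγS filter binding, with dark samples subtracted.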